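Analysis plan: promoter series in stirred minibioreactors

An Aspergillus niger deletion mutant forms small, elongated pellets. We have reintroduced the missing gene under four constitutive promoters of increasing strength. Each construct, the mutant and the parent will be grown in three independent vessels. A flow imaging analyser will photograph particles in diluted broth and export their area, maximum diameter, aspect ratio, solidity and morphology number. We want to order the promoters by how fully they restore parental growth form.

Promoters will be ordered on separate measurements. Morphology number approximates (solidity/aspect ratio)^1.5, so it stays level when both terms fall in proportion. Partial complementation can do this: pellets become rounder while patches of normal hyphae roughen their edges.

We will plot every exported measurement against promoter strength, with one summary per vessel. After setting area cutoffs on outlined frames and excluding debris and mats, we will calculate pelleted percentage as 100 × pellet area / total fungal area. The ranking will use gaps from the parent in diameter, aspect ratio and pelleted percentage, with intervals based on vessels. Ties and conflicts will be reported.

Wherever solidity moves away from the parent, we will examine pellet margins microscopically before calling that construct worse, distinguishing healthy outgrowth from impeller damage and outlining errors. Solidity will enter the ranking, or any combined distance, only if the images show that it follows recovery.

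The outgrowth explanation rests on limited visual evidence from shake flasks, so this inspection also tests it here. Young hyphal length and length per branch on agar will provide an independent check on the order.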